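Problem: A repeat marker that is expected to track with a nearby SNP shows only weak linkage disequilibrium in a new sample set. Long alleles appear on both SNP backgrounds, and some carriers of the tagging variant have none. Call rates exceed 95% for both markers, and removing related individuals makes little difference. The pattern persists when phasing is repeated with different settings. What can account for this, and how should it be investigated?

The likeliest explanation is that the SNP is an imperfect tag in this population. Stable results after rephasing and removing relatives support that, although high call rates do not establish accuracy.

1. Repeat mutation or recombination may have eroded the association. Long alleles can arise on several backgrounds, and a common SNP can mark a haplotype on which only some repeats are long. Calculate D′ as well as r², since differing frequencies alone can keep r² low, and examine flanking haplotypes.
2. Ancestry may differ from that of the original study. Repeat the analysis within ancestry groups, using the original definition of a long allele.
3. Repeat calls may be wrong. Long allele dropout would create SNP carriers who apparently lack one, so check for excess homozygosity and read support. Short-read callers can miss or missize longer alleles even when they fit within a read, particularly inside an Alu, probably because few reads span them.
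4. Samples or SNPs may be mismatched between datasets. Verify IDs, genome build and the SNP's cluster plot.

Start by plotting summed repeat length against SNP dosage, split by ancestry and batch, which needs no phasing. Weakness confined to one batch suggests a technical fault. Then retype about 20 discordant samples and several concordant ones by an independent method, such as capillary sizing or deep long-read amplicon sequencing, adding repeat-primed PCR if expansions are possible. Long reads spanning both sites can settle phase directly. If short-read calls prove wrong, retype everyone being compared, since a missed allele can resemble a clean homozygote.

If the calls hold, genotype the repeat directly or validate imputation from multiple SNPs with an ancestry-matched panel.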